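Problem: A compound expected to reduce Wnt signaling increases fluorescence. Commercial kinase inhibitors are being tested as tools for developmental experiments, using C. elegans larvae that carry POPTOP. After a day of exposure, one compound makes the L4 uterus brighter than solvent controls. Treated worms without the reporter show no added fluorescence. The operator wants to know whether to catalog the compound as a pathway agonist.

Action: Catalog it only as raising the reporter. Uterine POPTOP can brighten when POP-1 accumulates in nuclei, and losing the activator LIT-1 roughly doubles or triples it. A pathway blocker could therefore resemble an agonist.

Image uterine GFP::POP-1 after treatment, and count seam cells following exposure throughout development. Increased nuclear POP-1 with fewer than 16 cells per side indirectly suggests weakened signaling. Without corroboration, leave the compound unclassified. Findings differ among laboratories and may not extend to drugs, so check the direction with a lit-1 mutant alongside.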